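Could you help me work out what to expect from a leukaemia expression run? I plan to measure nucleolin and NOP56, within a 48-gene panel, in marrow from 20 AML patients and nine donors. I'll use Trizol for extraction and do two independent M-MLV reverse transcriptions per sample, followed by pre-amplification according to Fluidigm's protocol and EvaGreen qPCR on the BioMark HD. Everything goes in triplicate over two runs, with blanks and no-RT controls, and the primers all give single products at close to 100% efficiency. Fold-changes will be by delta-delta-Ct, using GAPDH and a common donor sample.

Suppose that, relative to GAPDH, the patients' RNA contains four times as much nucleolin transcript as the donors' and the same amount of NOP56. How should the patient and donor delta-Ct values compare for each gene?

EvaGreen reports any double-stranded DNA, so each Ct reflects the amount of amplifiable template after reverse transcription and pre-amplification. With near-perfect efficiency, each doubling of that template brings the Ct forward by one cycle.

One concern is that pre-amplification or the nanolitre chambers could distort the ratios. A gene that pre-amplifies slightly less well than GAPDH acquires an offset, but the same offset appears in patients and donors and cancels between them. Creating or erasing a two-cycle difference would require a fourfold bias specific to one group. That could arise from saturation or sampling of very few molecules, but limited pre-amplification at the recommended input is designed to avoid both, and these transcripts are plentiful. Residual errors of roughly a few tenths of a cycle are more likely.

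Genomic DNA carried through Trizol could also contribute, particularly because GAPDH has processed pseudogenes that can mimic the cDNA product. No-RT controls taken through pre-amplification would reveal this, and a signal even five cycles later than the sample would represent only about 3% of the total. Without a real expression difference, the groups' delta-Ct values should therefore coincide.

With delta-Ct defined as target Ct minus GAPDH Ct, nucleolin should be about two cycles lower in patients than in donors, while NOP56 should be about the same in both. The between-group delta-delta-Ct values are approximately −2 and 0, giving fold-changes of four and one. The common donor calibrator shifts every sample equally and leaves these comparisons unchanged.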